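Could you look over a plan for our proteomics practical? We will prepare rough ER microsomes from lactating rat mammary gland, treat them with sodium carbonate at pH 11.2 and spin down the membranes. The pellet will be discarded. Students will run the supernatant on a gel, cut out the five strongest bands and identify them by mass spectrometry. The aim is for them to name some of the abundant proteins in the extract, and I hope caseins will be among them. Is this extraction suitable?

Yes, carbonate suits this job. It causes trouble in these organelles when a protein is called membrane-associated because it stays with the membranes. A little luminal β-casein survives the extraction and can even float with them, so that question calls for a pH 7.4 saponin buffer containing NaCl, EDTA, DTT and Tween 20.

Your students, however, are discarding the pellet and only naming proteins in the supernatant. Carbonate releases most of the β-casein, and leaving a little behind does not change the identity of any band.

Incubate the microsomes in 100 mM sodium carbonate at pH 11.2 for 30 minutes on ice, with protease inhibitors. Spin at 110,000 g for 1 hour at 4°C and draw off the supernatant without disturbing the pellet. Concentrate its proteins by trichloroacetic acid precipitation, rinse with cold acetone and dissolve them in sample buffer. Run the gel, stain with Coomassie blue and cut out the bands for digestion.

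You need neither a different buffer nor a flotation gradient. Run the practical with carbonate as planned.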